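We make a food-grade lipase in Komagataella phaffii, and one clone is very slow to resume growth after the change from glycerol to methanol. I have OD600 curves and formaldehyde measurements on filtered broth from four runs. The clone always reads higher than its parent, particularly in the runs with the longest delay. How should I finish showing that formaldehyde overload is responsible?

Formaldehyde reaches the broth either when cells overflow with it or when they let it escape too easily. Both can accompany a delay, so your clone could be normal inside and fully viable.

Start clone and parent densely enough to give usable pellets, trying OD600 0.2 first. Every two to three hours, plate for viability and pellet 5 mL. Remove all broth, keeping it for formaldehyde and formate assays. Resuspend in a small, known volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, then bead-beat with cooling and clarify.

React 50 µL lysate with 50 µL of 34 mM alkaline Purpald for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh standards. Multiply that concentration by resuspension volume and divide by total cell volume.

Internal excess with falling viability supports overload. Normal values with high external formaldehyde and formate suggest wasted carbon. These patterns come from a few bacterial mutants, so verify lysis and spike recovery in your yeast, and remember that lysates average all compartments.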